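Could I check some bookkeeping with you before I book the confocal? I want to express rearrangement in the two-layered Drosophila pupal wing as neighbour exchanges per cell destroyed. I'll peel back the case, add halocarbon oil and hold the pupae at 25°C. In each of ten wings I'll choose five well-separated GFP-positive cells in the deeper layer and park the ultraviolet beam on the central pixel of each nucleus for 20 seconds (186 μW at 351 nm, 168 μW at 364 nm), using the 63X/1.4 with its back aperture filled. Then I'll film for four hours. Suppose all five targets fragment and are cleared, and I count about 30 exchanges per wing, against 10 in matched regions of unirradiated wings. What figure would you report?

The numerator is 30 minus 10, or 20 extra exchanges per wing, so the issue is whether five is the right denominator. Point ablation is easiest to interpret in a monolayer or an exposed cell, where nothing living lies in front of the target. Your beam crosses another epithelium, and single-photon ultraviolet absorption isn't confined to the focus. If each shot also killed one overlying cell, your figure would halve.

Selectivity in depth relies on fairly transparent tissue and a steeply converging beam. You have both, since the young pupal wing is thin and unpigmented, the case is removed, and you are filling a 1.4 aperture. Each shot delivers about 7 mJ, nearly all passing through a nucleus with a cross-section of roughly 20 square micrometres. Assuming the upper nuclei lie about 10 micrometres above it, the cone there is roughly 30 to 40 micrometres wide, so each receives some 30 to 60 times less light than the target, and thousands of times less intensity than the focal point. That could stress them, but killing is likely to stay at the focus. Aberration at this shallow depth should not erase that margin. A lethal dose in the upper layer would also tend to produce a conspicuous patch of damage, which you would see by including that layer in your stacks.

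Mistaking bleaching for death would also corrupt the denominator, but fragmentation and clearance of all five targets settle that.

I would report about four excess neighbour exchanges per cell destroyed over four hours, calculated as (30 − 10)/5. Give the raw counts alongside it, and take the uncertainty from the variation among irradiated and control wings.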